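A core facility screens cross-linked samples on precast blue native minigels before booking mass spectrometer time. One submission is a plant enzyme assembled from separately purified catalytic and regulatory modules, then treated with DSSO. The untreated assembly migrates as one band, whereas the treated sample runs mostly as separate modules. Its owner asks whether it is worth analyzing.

1. What is the usual decision, and its flaw?

Such samples usually get rejected. However, modified complexes can separate during electrophoresis while remaining assembled in solution.

2. What should decide instead?

Compare treated and untreated material by size-exclusion chromatography, using similar concentrations, physiological buffer and one column that resolves modules, assembly and aggregates. Digest the well-resolved peak matching the control. Reject the sample only if too little is recoverable.

3. Would scarce links between modules mean the reaction failed?

Not necessarily. A small or lysine-free interface offers little to bridge, whatever the dose.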